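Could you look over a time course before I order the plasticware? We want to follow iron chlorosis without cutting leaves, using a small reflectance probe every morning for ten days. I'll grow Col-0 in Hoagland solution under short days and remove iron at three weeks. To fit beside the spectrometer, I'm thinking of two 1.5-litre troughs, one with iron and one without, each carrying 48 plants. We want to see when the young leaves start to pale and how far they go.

Order more troughs and put six plants in each. That raises the allowance from about 30 ml per plant to 250 ml, within the 100–400 ml suited to strong chlorosis. Iron-starved Col-0 stays greener when crowded, so your probe would faithfully record a weakened response. The difference is in the leaves, whichever instrument reads them.

1. Set up several troughs per treatment, for example four, and carry them to the spectrometer in turn.
2. Supply 25 µM Fe(III)-EDTA for the first three weeks, then leave it out of the deficient troughs.
3. Keep everything else at full strength, particularly manganese, zinc and sulphate. Part of the colour loss comes from accumulated manganese and zinc, and reducing both softens it. They are not a proven explanation for the effect of crowding, so extra metals are no substitute for extra troughs.
4. Change all solutions on the same days, and keep their volumes equal.
5. Read the youngest leaves each morning, average by trough, and plot the deficient troughs against the controls to find the onset and depth of yellowing.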